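When a drug appears not to work, whose failure is it? Dengue is commonly studied in mice without interferon receptors. An antiviral directed at host cells may do nothing in them yet work in normal cells, possibly because it depends on interferon. A property of the standard stock is thus recorded as a property of the drug.

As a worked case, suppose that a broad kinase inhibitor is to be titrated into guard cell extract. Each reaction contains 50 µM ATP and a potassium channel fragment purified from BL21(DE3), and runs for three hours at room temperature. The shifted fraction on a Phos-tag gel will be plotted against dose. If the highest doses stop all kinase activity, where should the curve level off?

Expecting zero assumes that the production stock has no bearing on the readout, and any unexamined trait of that stock will be assigned to the treatment. The mice lack machinery, whereas the bacterium may supply some, but either could make a good drug look poor. An inhibitor cannot undo earlier phosphorylation, so the curve may flatten above zero and suggest a resistant kinase.

Fragments without kinase domains can already carry phosphate when purified from E. coli, probably added by the host. The amount cannot be predicted and must be measured. Run the starting material with and without phosphatase. If it is shifted, dephosphorylate it and repurify to remove the enzyme. Subtract the remaining time-zero fraction from every point, and judge inhibition by the loss of that net gain.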